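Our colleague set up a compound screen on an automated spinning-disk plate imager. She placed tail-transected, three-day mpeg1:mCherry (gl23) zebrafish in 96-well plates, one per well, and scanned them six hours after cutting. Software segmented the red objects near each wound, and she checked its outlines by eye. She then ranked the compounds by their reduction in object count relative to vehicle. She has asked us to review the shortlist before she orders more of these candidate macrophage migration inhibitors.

The shortlist cannot yet be read as macrophage inhibitors. Some correctly outlined red objects will be neutrophils, because gl23 is expressed in part of that population regardless of the imaging system. They may contribute about a quarter of the red cells at this stage. A compound acting like a Cxcr1/2 inhibitor could therefore rank well without affecting a single macrophage.

The candidates should be rescreened in larvae from a cross with mpx:GFP (i114), selected for both colors. Each plate should include single-transgenic siblings for setting thresholds and measuring bleed-through. The imager must capture both channels through the full depth of the tail, and the software should use a constant region between the end of the caudal vascular loop and the cut.

The essential change is to classify each object within optical slices. Objects with only red cytoplasm are R, those with only green are G, and those uniformly filled by both are D. A rule that accepts any green pixel is inadequate, because overlapping cells must be split and red cells with green inclusions must remain in R. Uniform filling is what distinguishes these neutrophils from macrophages that have swallowed green material.

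The output for each well should be R for macrophages and G + D for neutrophils, with compounds reranked on R. For every treatment, she should also export the double-positive fraction, D/(R + G + D), and the relative overcount, D/R.

Rescaling the first screen will not work, since each compound may alter D differently. The expected overlap also comes from one laboratory and is far smaller with the color-swapped reporters, so her own wells must supply the value.

Finally, a short timelapse should show that D objects are quicker, rounder and more direct than R objects. Leading hits should then be verified in a csf1r reporter line with pigment cells masked.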